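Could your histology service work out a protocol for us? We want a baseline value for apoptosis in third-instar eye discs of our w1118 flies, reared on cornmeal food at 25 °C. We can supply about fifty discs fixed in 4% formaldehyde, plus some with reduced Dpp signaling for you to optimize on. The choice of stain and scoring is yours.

We'd hesitate to optimize only on material in which the effect has been amplified. Sensitive and insensitive methods can both look excellent there, and differ only on ordinary specimens. Choosing by your Dpp discs could thus hand you a falsely low w1118 baseline.

In particular, anti-cleaved Caspase-3 can pass that test yet miss normal death just ahead of the furrow. Anti-cleaved Dcp-1 can reveal it, but doesn't in every lab, so we'll try both on separate w1118 siblings.

We'll begin Dcp-1 at 1:200, counterstain with phalloidin, and take confocal stacks at fixed settings. Using one threshold on maximum projections, we'll calculate the share of pixels labeled in the eye field anterior to the furrow, since whole-disc scoring dilutes local signal. You'll receive the marker, location and index. If both stains are nearly blank, our report will say "little apoptosis detected," which shouldn't be quoted as "no apoptosis."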